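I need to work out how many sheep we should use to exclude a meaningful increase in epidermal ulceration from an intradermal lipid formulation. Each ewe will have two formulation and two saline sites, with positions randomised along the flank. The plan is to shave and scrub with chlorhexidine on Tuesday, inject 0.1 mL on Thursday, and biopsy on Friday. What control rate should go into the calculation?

Skin thickness varies along the flank, which is what colleagues will ask about, but randomised positions keep that from favouring either treatment.

I am tempted to enter zero, since it is only saline. Yet my sole baseline is skin that has been scraped and washed in antiseptic. A reference that produces the signal by itself makes real effects look smaller. I remember dextran in worm embryos: it is supposed to be a passive tracer, but builds up at the division spindle for reasons still unknown, and proteins measured against it lose their apparent enrichment.

My saline sites could be similarly loaded. If many already have ulcers, extra injury will be harder to detect, a sample size based on zero will be too small, and we may mistake an inconclusive result for safety.

Horses can have microscopic ulcers and inflammation three days after shaving and scrubbing, even when their skin looks normal. I can only suspect that in sheep, and have no frequency to borrow. Before fixing numbers, I will request Friday pilot biopsies from untouched skin, prepared but uninjected skin, and saline sites, all scored blind. I will also include gently clipped sites shaved just before biopsy, an untested option that should lower the background. Then I will calculate from the saline rate under whichever preparation we adopt, and specify that equally ulcerated controls cannot support a safety claim.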